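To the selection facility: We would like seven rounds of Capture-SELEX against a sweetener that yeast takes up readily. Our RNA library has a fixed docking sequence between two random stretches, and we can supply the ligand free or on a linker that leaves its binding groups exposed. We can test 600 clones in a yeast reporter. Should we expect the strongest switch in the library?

Thank you for the request. Uptake is the usual worry, but your compound gets into cells.

Our concern is that every candidate must pass one recovery step before its performance counts. Such steps favour some members of a mixture, and sampling the survivors harder cannot restore the others. People who clone balanced pools of synthetic DNA meet this pattern: for unresolved reasons, many designs can become scarce, and picking extra colonies barely helps.

Your recovery step is hybridisation to the capture oligonucleotide. Aptamers that fold the docking sequence into their own structure wash away, and they can include the strongest regulator. Expect moderate switches, perhaps threefold, with no sign of anything better that was lost.

We suggest splitting the library and running a separate column arm for about ten rounds. We would bind RNA to ligand-coupled resin, wash with twelve column volumes, and elute with roughly 500 µM free ligand. Screen about 100 clones each from capture rounds five and seven and column rounds six, eight and ten, then spend the remainder on late column pools. Nobody knows how often columns supply the winner, and they don't reward switching, so most clones may do nothing. Keep screening those pools for rare outliers, and retransform any you find.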